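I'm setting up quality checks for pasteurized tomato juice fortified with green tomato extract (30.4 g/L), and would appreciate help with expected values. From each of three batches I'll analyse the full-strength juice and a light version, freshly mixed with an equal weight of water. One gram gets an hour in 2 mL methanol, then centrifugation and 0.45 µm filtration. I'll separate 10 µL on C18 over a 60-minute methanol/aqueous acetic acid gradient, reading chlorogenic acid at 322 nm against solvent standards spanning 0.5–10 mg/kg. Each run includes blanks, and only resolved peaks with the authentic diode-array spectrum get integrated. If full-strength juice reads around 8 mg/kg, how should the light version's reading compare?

Let's follow a chlorogenic acid molecule into the light version. First it meets water and some fresh oxygen. Could it oxidize while waiting? In raw tomato, polyphenol oxidase would be a concern, but pasteurization has largely disabled that enzyme. The juice's acids also hold the pH near 4 after dilution, where uncatalysed oxidation is slow. With freshly mixed samples, we expect negligible loss.

Next it spends an hour in roughly two-thirds methanol, where it dissolves readily, before being spun and filtered. Might it escape more easily with half as much pulp around? Slightly, perhaps, but the solvent is almost identical in both tubes and is far from saturated. To shift our ratio much, the pulp would have to retain a substantial share, which is unlikely for this small, soluble molecule.

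Finally it passes through the column and absorbs light at 322 nm. Is there enough left to measure? Extraction dilutes the juice roughly threefold, so 8 and 4 mg/kg in juice become about 3 and 1.5 mg/kg in the extracts, both comfortably within our standards. Absorbance is proportional to concentration here, and our blanks, resolution and spectral checks make a sizeable hidden background unlikely.

So we expect the light version to read half as much, about 4 mg/kg, with the same extraction factor applied to both. For each batch, we can set the expected light-to-full-strength ratio at 0.5, within the method's normal precision.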